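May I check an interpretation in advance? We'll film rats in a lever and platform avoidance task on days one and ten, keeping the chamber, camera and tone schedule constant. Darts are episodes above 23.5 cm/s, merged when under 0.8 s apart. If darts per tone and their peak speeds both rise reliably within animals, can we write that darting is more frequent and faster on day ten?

Your detector retains just the top of each event, which always leaves out the build-up and the wind-down. That misleads when a claim depends on what happened in the omitted parts. A rat's starting point and destination often lie there, so a crossing can be mistaken for movement within one zone unless the surrounding track is restored.

Your sentence makes no claim about location. It rests on how many darts occur and on their peak speeds, and each peak lies inside the portion that you keep.

So yes, that result would support your wording. Take counts and speeds from the merged bouts just as they are detected, and compare the two days within rats.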